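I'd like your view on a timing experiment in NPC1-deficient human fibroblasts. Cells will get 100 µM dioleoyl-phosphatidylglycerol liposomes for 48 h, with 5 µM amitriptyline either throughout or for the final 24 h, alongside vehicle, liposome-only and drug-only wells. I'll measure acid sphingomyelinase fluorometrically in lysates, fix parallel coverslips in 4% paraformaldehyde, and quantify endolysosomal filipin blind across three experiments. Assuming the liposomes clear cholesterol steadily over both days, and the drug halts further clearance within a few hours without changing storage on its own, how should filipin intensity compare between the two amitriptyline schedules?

I'll start with what each ingredient does besides its intended job. The liposomes are anionic and amitriptyline is a cationic amphiphile, so with lipid in twentyfold excess, some drug will bind them. That could lower the free concentration, although it also carries drug into endolysosomes. To erase the comparison, binding would have to leave the drug largely ineffective, which your premise of a prompt block excludes. Both schedules also use the same lipid and drug concentrations, provided the addition at 24 h doesn't give only one group fresh liposomes or serum.

Amitriptyline also acts beyond acid sphingomyelinase. It can displace other lysosomal enzymes from membranes and promote loss of acid ceramidase. Could that contribute to the block? It could, and reduced sphingomyelinase activity in lysates wouldn't exclude it. But to change the ranking, a second action would have to add or remove substantial cholesterol, and you are assuming that the drug alone leaves storage unchanged, which the drug-only wells check. Whichever enzyme is responsible, stopping clearance early leaves more cholesterol than stopping it late.

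Then I come to the staining. Paraformaldehyde doesn't crosslink cholesterol, but it preserves the compartments well enough if detergents and alcohols are avoided. Filipin reports unesterified sterol, so the phosphatidylglycerol contributes no signal of its own, and amitriptyline has no meaningful fluorescence at these settings. Filipin bleaches quickly, but matched exposures leave no reason for that to favour either schedule.

I therefore expect brighter endolysosomal filipin with amitriptyline throughout, close to the vehicle and drug-only levels, or slightly below because of the first few hours of clearance. Adding it for the final 24 h should give an intermediate signal, roughly halfway between vehicle and the dimmest, liposome-only wells, since the first day's clearance is retained. Sphingomyelinase activity may be similarly low under both schedules, because it reflects the state at harvest while filipin reflects cumulative clearance.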